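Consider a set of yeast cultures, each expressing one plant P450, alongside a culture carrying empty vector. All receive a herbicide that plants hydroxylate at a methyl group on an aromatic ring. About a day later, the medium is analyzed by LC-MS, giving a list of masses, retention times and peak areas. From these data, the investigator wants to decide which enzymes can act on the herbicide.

An endpoint peak reflects what was made minus what was consumed, so the search must follow from everything that can happen in the flask.

First, any labile ester may be hydrolyzed. Let M be the m/z of the singly charged parent after that loss. Methyl hydroxylation adds one oxygen, giving a primary alcohol at M + 15.995. Removing two hydrogens gives the aldehyde at M + 13.979, and adding another oxygen gives the acid at M + 29.974.

Alcohol and aldehyde interconvert, but acid formation is effectively irreversible. Given enough time, it can drain both pools despite yeast's reductases. An active enzyme may therefore leave no detectable alcohol, and all three ions must be extracted. For pinoxaden with CYP81s, M is 317.186, and the leading prediction at 24 hours is a small acid peak at 347.160. That expectation rests on limited evidence, and other substrates can retain their alcohols.

Next, the host contributes its own chemistry. The acid must therefore exceed empty-vector background and be confirmed by fragmentation or a standard. It then supports the initial hydroxylation, without showing that the P450 performs every step or that plants accumulate the acid. To examine the route, sample at 1, 3 and 6 hours for transient alcohol, and feed the alcohol to empty-vector cells.

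Finally, a signal requires both a functional enzyme and suitable conditions for that particular substrate. Turnover of an easier compound, such as chlorotoluron for CYP81s, checks only the first. Cells and microsomes can each miss activity, so retest negatives from either in the other before declaring inactivity. If they disagree, match the doses and measure uptake. Because culture peaks also depend on expression and substrate access, specific activities require microsomes with quantified P450.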